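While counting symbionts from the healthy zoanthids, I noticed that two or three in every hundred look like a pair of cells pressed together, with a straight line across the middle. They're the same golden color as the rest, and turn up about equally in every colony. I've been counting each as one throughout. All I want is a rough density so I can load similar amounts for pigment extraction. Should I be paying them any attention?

No, you can carry on as you are. Those are almost certainly symbionts dividing, and the straight line is the wall forming between the two daughter cells. Two or three per hundred is ordinary for healthy zoanthids.

Counting each pair as one is a common convention. Counting them as two would raise your densities by only 2 or 3%, which is less than normal hemocytometer error, and because they are equally frequent in every colony, they won't skew your loading. There's no need to recount anything.

For matching the extractions, a few other things matter more:

1. Mix the suspension just before counting and again before taking each aliquot, since symbionts settle quickly.
2. Count about 100 to 200 cells per sample, which gives roughly 7 to 10% counting error and is plenty for this purpose.
3. Pellet the volume that gives your target cell number, and keep the pellets cold and dark to protect the pigments.

Just note in your methods that dividing pairs were counted as single cells.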